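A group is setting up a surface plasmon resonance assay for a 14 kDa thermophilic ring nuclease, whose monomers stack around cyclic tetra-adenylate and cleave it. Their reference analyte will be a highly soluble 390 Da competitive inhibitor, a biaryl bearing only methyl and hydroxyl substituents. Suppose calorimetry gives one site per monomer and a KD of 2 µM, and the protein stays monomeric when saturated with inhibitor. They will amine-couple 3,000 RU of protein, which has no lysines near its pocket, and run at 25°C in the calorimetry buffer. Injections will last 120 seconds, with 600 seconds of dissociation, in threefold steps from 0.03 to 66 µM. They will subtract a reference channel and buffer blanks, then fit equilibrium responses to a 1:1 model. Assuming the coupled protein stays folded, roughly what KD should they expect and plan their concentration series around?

The calorimetric KD should carry over if the protein on the chip can do what it did in solution. Amine coupling tethers monomers to dextran and could stop them stacking. For cyclic tetra-adenylate, which binds between monomers, that could weaken binding greatly even with every molecule folded. Does the inhibitor need the same assembly? It binds one site per monomer, and the protein remains monomeric at saturation, so its 2 µM affinity owes nothing to stacking. A tethered monomer offers the whole site.

Coupling is also unlikely to obstruct that site, since no lysines lie near it. If some molecules end up inaccessible, they will lower the maximum response without changing the affinity of the rest. The negatively charged dextran can attract or repel charged analytes, but this biaryl should be essentially neutral, and its high solubility makes aggregation at 66 µM unlikely. The buffer is unchanged. I am not told the calorimetry temperature, and a much hotter measurement on this thermophilic protein could give a different affinity, but nothing here suggests one.

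Will such a small compound give enough signal? Multiplying 3,000 RU by the mass ratio, 390 over 14,000, gives a maximum of about 84 RU. Even with half the sites available, that is comfortably measurable after reference and blank subtraction. A dense surface can slow the curves through mass transport and rebinding, but these do not move the equilibrium. A small ligand of micromolar affinity usually equilibrates within seconds to tens of seconds, so 120 seconds of injection and 600 of dissociation should suffice, and the plateaus will be visible in the traces.

The eight concentrations run from about 1.5% to 97% occupancy for a 2 µM site, with four on either side of the midpoint. They would still define the curve if the affinity shifted severalfold.

I would expect a KD of about 2 µM, probably within the twofold or threefold agreement usual between methods, and would run the series exactly as designed.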